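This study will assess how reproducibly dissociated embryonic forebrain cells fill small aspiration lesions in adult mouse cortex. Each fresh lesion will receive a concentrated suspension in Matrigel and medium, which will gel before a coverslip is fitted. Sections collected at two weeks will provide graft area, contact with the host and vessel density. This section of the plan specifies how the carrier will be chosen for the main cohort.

Graft size and host contact depend on matrix concentration, and densely packed cells in a cavity need less than firm-gel guidance suggests. Our default will therefore be 1 part Matrigel to 4 parts medium, which sets adequately at roughly 2 mg/mL. Richer carriers, at 1:2 or 1:3, risk variable grafts and border gaps, while 1:5 may produce smaller, better-vascularized ones. Because findings differ between laboratories, we will first compare 1:3, 1:4 and 1:5 on area, between-animal variation and gaps. Vessel density will be assessed separately against the opposite hemisphere.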